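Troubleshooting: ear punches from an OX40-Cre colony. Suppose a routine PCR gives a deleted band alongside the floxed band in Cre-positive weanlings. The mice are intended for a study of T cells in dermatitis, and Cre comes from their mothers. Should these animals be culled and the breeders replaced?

Do not cull on that band. OX40-Cre recombines a Rosa26 reporter in healthy epidermis and hair follicles, even when maternally inherited, so the punch's own skin may supply it. Quantify deleted and intact alleles by PCR in sorted keratinocytes, T cells and B cells from healthy carriers and Cre-negative littermates. If B cells or Cre-negative mice show deletion, suspect a germline event and review the breeders. If only T cells do, carry on. If keratinocytes and T cells alone do, keep the colony, and try studying dermatitis in irradiated Cre-negative hosts given mutant marrow.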